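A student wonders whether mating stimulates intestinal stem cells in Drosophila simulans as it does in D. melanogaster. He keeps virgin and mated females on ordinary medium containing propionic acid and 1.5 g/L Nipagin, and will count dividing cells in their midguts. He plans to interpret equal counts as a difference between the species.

**What else could produce equal counts?** Microbial slime can coat the virgins' food, probably because larvae are absent, and push their gut divisions up to mated levels.

**What should he do about it?** He should inspect surfaces daily and change both groups' vials every day or two. If slime appears, both need about 3 g/L Nipagin with equal solvent. This dose is informal, so he must check that simulans survives and lays normally.

**When is a negative result believable?** It requires clean food, low virgin counts, confirmed mating and a confidence interval excluding a meaningful increase.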